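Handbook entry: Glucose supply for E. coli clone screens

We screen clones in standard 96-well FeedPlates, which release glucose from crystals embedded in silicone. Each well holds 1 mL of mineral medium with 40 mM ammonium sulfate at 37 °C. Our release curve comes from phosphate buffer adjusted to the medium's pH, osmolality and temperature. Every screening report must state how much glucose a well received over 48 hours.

The medium contains 80 mM ammonium, and the buffer has none. Above about 20 mM, ammonium roughly halves these plates' measurable glucose delivery, possibly through a reaction inside the silicone, so our curve reads about twofold high.

1. Recalibrate in complete, cell-free medium, because matching pH and osmolality misses this effect.
2. Assay three wells per time point, weighing them because evaporation concentrates glucose.
3. Fit glucose mass = rate × time + intercept, since release starts with a burst.
4. Repeat for each plate type, because one high-release silicone barely responds to ammonium.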